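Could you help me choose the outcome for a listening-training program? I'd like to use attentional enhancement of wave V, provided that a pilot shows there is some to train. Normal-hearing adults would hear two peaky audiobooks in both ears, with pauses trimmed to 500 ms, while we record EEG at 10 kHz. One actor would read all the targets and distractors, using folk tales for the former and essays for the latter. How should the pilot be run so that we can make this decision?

As designed, your pilot could suggest an enhancement that the brainstem never produced. Tales and essays can evoke different responses from the same actor's voice, even when nobody is attending. In addition, half-second gaps produce large, attention-dependent cortical responses. Deconvolution blurs these into a slow displacement on both sides of zero lag, including the wave V window. You could end up building a program around either artifact.

I would run it this way.

1. Play each tale and essay pair twice, swapping the target and counterbalancing the order.
2. Apply a causal, first-order Butterworth filter at 30–2000 Hz to the continuous EEG. Then epoch it and correct clock drift.
3. List the silences longer than 490 ms in each unmixed track.
4. Overwrite the EEG with zeros whenever either track is in one of those silences. Keep every sample in place, and use this version for target and distractor alike. This is the essential change to your analysis.
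5. Make a regressor for each track by summing modeled auditory nerve firing rates over characteristic frequencies and resampling to 10 kHz.
6. Calculate each condition's response as TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)], with the sum and mean taken over trials. X is the regressor spectrum, Y is the masked EEG spectrum, and b is inverse EEG variance scaled to sum to one. Move the result later by your model's latency, which is 2.75 ms for some models.
7. Check that the conditions overlap at negative lags. If they remain apart, first try extending the mask over the response to resumed speech, and check again.
8. Low-pass at 500 Hz with zero phase, take the 4–9 ms maximum, and evaluate the difference with a Bayes factor.

You should expect a cortical attention effect and no detectable wave V effect. Plan around a cortical or behavioral outcome, and adopt wave V only if an enhancement survives these controls.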